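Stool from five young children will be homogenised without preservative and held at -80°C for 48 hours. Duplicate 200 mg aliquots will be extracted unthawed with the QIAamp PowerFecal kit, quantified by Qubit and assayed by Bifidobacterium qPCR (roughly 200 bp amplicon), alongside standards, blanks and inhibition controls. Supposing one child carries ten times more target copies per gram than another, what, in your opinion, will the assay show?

The assay should show about ten times more Bifidobacterium target copies per gram in the first child. With equal fractions of each extract loaded and efficiency near 100%, that child's reactions will cross the threshold roughly 3.3 cycles earlier. If the extracts are instead adjusted to equal DNA input, use the Qubit yields to convert back to copies per gram.

The kit lyses cells by bead beating, which does shear DNA, so it is reasonable to ask whether enough template stays intact. A copy is lost only when a break falls within the 200 bp target. Bead-beaten DNA is typically several kilobases long or more, and with random breaks averaging one per 5–10 kb, only roughly 2–4% of targets would be cut. Fragments would have to shrink to a few hundred bases to cost even one cycle, and that would have to happen in one child's sample much more than the other's to distort the ratio. Here, all receive the same treatment. Nucleases also have little opportunity, because the stool is held at -80°C and goes into lysis buffer unthawed.

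The standards establish efficiency, the blanks and inhibition controls check the reactions, and the duplicates show extraction variability, which should be well below tenfold. The design is sound for this comparison and can be run as written.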